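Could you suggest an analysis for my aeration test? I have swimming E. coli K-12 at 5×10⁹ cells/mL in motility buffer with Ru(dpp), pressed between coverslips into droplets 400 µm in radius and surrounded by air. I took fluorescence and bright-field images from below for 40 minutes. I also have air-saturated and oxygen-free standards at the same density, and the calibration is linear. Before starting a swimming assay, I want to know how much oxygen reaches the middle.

You can convert the whole droplet with your ordinary calibration.

That would be unsafe if the centre ran out of oxygen. Cells there would stop swimming and settle into a layer that dims the dye from below, which reads as extra oxygen. Mixed standards lack that layer, so such a core has to be outlined in each bright-field frame and masked.

Your suspension is too dilute for this. The oxygen penetration length in buffer is about 300 µm at 8×10¹⁰ cells/mL and varies inversely with the square root of density. With sixteen times fewer cells, you have about 1.2 mm, three times your radius.

1. Glance through the bright-field series to confirm that the cells stay suspended.
2. Subtract the background and calculate F = I/I_air, using your air-saturated standard.
3. Apply c/c_sat = (F₀/F − 1)/(F₀ − 1), where F₀ is F for the oxygen-free standard.
4. Average by distance from the edge, right through to the centre.

Expect only a shallow inward decline. Do not pin the edge to saturation, since slow transfer across the interface can hold it lower.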